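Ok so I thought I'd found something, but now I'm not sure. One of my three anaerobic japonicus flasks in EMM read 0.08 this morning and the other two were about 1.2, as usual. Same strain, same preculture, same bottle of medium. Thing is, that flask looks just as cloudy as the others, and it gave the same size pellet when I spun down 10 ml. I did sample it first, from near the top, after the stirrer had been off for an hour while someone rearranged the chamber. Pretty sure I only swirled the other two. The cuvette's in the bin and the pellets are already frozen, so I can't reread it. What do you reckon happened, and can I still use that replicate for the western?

I reckon the cells settled and you sampled the cleared layer at the top. Japonicus cells are large and sink readily, so an hour without stirring is plenty, and that was the one flask you probably didn't swirl. The pellet is the best evidence: a culture really at 0.08 would have given about a fifteenth as much material as one at 1.2, which you couldn't have missed. A bad blank or a misplaced cuvette could also give a low number, but either would still mean the culture was fine.

Yes, I'd use that replicate. Lyse all three pellets together, measure protein with an assay compatible with your lysis buffer, and load equal amounts, typically 20 µg per lane. Don't use the 0.08 to calculate buffer or loading volumes. If you do TCA extractions and normally load by OD, treat the pellets as equal, run a quick Coomassie gel and adjust from that. Either way, check the transfer with Ponceau or another total protein stain.

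The protein yield will also stand in for the reading you can't repeat. If it's similar to the other two, the matter is settled. In the unlikely event that it's several times lower, check that the cells broke properly, and grow a replacement if they did. Record the OD as unreliable, with suspected settling, rather than substituting 1.2.

All three flasks presumably had the same unstirred hour, so they remain comparable with each other. It's worth noting the pause if your protein responds quickly to nutrients or stress, or if the chamber's oxygen level rose during the rearranging, in case this set differs from earlier runs.

Next time, swirl each flask immediately before sampling and mix the cuvette just before reading. At this density, dilute about one in five to stay in the linear range, and hang on to the samples until you've looked at all the numbers.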